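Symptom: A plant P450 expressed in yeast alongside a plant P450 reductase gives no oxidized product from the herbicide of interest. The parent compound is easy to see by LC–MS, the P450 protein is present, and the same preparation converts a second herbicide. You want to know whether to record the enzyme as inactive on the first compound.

Run an enzyme known to oxidize that very herbicide through the same assay. Conversion of a second herbicide cannot validate your blank, and neither can expression, because both intact cells and microsomes can miss activity on particular substrates.

If the blank came from cells fed nicosulfuron, switch to microsomes. Cultures can fail with this compound even when their membranes hydroxylate it, probably through poor uptake, though that is unmeasured. Incubate 250 µg microsomal protein, 200 µM herbicide and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, at 28 °C for 20 to 120 minutes. Include maize CYP81A9, empty-vector and no-NADPH controls. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and promptly look for m/z 427 in positive mode.

If the blank came from microsomes, and no positive control has shown that they work with your substrate, feed it to induced cultures for 24 hours. Compare their supernatants with those of empty-vector yeast before recording inactivity. Pinoxaden and clodinafop can give products this way that microsomes miss.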